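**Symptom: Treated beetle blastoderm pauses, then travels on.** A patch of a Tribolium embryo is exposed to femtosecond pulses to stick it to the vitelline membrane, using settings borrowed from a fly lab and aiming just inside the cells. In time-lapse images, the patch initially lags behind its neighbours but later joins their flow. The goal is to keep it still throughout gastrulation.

Correct the focal depth before raising the power. In early Drosophila, spots placed 2–5 μm under the tissue surface hold briefly and detach, presumably because little tissue fuses to the membrane. Extra power leaves that focus misplaced. Lasting bonds form where epithelium meets vitelline membrane, so aim there and refocus as the surface curves. This guidance rests on experience in flies and needs recalibrating for beetles. Follow every patch with a kymograph through the entire movement, and count it as held only until it starts travelling again.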